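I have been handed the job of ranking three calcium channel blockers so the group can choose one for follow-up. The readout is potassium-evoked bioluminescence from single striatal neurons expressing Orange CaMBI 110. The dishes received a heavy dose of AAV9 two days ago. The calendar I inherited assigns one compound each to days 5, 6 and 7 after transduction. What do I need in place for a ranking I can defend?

I should test all three compounds, alongside vehicle, on day 4. With this much virus, CaMBI can be extensively clumped into puncta a day later. A punctate neuron still fluoresces, but it makes little light and its signal ignores potassium. I would read that as successful blockade, so the inherited calendar could favour whichever drug came last.

If one day is too short, I will transduce fresh batches on staggered dates and include every treatment in each. Holding today's dishes over is no backup.

The evidence for that cutoff is only qualitative, so tomorrow I start daily puncta counts at high magnification. I want smooth fluorescence and an untreated sister dish that brightens with about 30 mM potassium. If the glow is poor, I will be tempted to wait, but only faint, smooth cells justify that. Puncta mean starting over with earlier imaging or less virus.

Before seeing any responses, I will remove punctate cells by appearance and tabulate the fraction lost per treatment. Then I can rank the compounds against same-day vehicle.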